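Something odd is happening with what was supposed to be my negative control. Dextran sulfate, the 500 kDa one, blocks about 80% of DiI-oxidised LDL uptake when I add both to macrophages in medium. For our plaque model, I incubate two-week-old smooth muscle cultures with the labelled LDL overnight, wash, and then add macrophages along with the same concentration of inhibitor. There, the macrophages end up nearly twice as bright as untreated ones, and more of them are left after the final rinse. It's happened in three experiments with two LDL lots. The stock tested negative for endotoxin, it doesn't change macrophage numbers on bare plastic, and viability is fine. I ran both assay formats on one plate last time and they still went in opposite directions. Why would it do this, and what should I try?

Dextran sulfate is probably freeing LDL from the smooth muscle matrix. It competes with proteoglycans for LDL and forms complexes that macrophages ingest readily. The extra adhesion could reflect lipid loading or bridging to matrix, and may inflate whole-well readings, so measure fluorescence per macrophage.

- Treat loaded cultures without macrophages, with or without inhibitor, and measure released DiI. Transfer the media to macrophages on plastic, matching final inhibitor concentrations. More release and uptake supports mobilisation.
- Count macrophages on LDL-free cultures with and without inhibitor to test bridging.
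- Check by confocal that the dye is internal.

For a replacement control, try cytochalasin D at about 2 µM for aggregate uptake, or SR-A and CD36 blocking antibodies for receptor dependence. Fucoidan and poly(I) are also polyanions and could mislead you similarly.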